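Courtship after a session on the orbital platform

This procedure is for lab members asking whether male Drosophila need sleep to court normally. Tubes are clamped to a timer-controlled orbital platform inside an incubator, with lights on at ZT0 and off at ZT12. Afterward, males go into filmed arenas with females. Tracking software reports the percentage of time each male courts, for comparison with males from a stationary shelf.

1. Program ZT12-ZT4 at 15 seconds per minute. Sixteen hours strongly suppresses courtship, whereas ZT16-ZT4 does less and ZT12-ZT0 barely changes it, inviting a false negative.
2. Run another set over ZT20-ZT4 at 30 seconds per minute and identical speed. This equalizes total motion and recovery time while allowing more sleep.
3. Film both alongside shelf controls 30 minutes later. Markedly weaker courtship after the longer run implicates extended sleep loss.
4. Trial these settings before scaling up, since support for them comes from only one strain and setup.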